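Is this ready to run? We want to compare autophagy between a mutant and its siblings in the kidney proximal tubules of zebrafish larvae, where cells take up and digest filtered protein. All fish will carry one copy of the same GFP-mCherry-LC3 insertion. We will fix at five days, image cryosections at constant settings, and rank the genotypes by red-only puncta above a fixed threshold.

Unequal transgene dosage is the obvious concern, but your single shared insertion takes care of it. What gives me pause is that you are counting intermediates in cells built for disposal. The shorter an intermediate's life, the fewer you catch, however many are made. In cultured cells with high basal autophagy, a drug that stimulates the pathway can actually deplete LC3 by hastening its breakdown.

Your tubules might likewise destroy the reporter before it forms countable spots. The genotype with more autophagy could then score lower. That is only a suspicion for fish, but it has a precedent in Drosophila garland nephrocytes, which also scavenge protein.

Those cells probably consume GFP-mCherry-Atg8a so quickly that neither large puncta nor mCherry can be relied on. The approach there is to measure whole-cell GFP against controls and count a decrease as more autophagy, although not all labs get the same result. So run a pilot before committing. Compare untreated fish with fish in which autophagy is induced or blocked, recording both puncta and background-subtracted GFP per whole cell. Keep your scoring if red puncta follow the manipulations. If induction instead dims the cells and blockade brightens them, switch to relative GFP, use each fish as a replicate, and read lower values as greater activity.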